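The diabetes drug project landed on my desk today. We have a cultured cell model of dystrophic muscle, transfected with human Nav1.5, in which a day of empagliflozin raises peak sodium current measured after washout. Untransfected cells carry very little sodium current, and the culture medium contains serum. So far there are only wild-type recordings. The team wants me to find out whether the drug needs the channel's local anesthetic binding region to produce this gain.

Most people would reach for F1760A, because that substitution cripples acute local anesthetic block. But a slow gain in current need not rely on the same residue. With empagliflozin, F1760A can leave a partial increase that is hard to interpret, whereas Y1767A removes it. With mexiletine, enhancement clearly survives F1760A. Using that mutant alone, I could dismiss the right region.

My order of work will be as follows.

1. I will build Y1767A first, and add F1760A if time permits. This choice matters more than anything else below.
2. I will divide each transfection, wild type included, into empagliflozin and vehicle dishes, incubate for 24 hours, and wash before patching. Serum binds drug, so I need free concentration = total concentration × unbound fraction.
3. I will use about 15 mM external sodium to keep the clamp under control, hold near −140 mV, and confirm that each construct is fully available there.
4. I will divide peak current by capacitance, then take the ratio of treated to vehicle means for each construct. I expect wild type above one and Y1767A near one. The formal test is the construct-by-treatment interaction, with cells nested within transfections. The gain may be only a few tens of percent, so pilot variance must set my cell numbers.
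5. I will examine trafficking separately, asking whether membrane staining rises and whether brefeldin A prevents the gain. A short cycloheximide treatment will probe the need for new protein, and adding mexiletine will show whether the effects are additive.

Wild type has to respond in these same batches. I cannot simply substitute healthy adult mouse myocytes, where no increase is expected.

The evidence behind this residue choice is thin and includes no direct binding measurements. I will check Y1767A's baseline expression and gating, try another concentration, and describe a lost response as support for a binding requirement, short of proof.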